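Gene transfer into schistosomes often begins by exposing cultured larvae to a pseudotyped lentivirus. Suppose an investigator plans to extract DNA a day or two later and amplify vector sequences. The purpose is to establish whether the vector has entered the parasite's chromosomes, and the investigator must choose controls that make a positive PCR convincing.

The customary control from mammalian culture is misleading here. In intact Schistosoma mansoni schistosomula given high-dose, VSV-G-pseudotyped HIV-1, the provirus signal is not detectably reduced by AZT, nevirapine or the integrase inhibitor 118-D-24. Sequencing nevertheless shows integration in drug-free larvae. The insensitivity is unexplained, and it does not by itself indicate failed transduction.

A workable alternative avoids drug delivery altogether. Treat the vector with DNase, heat a matched dose at 65°C for two hours, and compare early and late vector cDNA at 24–48 hours. The heated group should lie near background, and a persistent signal suggests plasmid carryover.

Heating can also prevent entry, so this comparison cannot exclude DNA delivered by intact particles. Junctions must therefore be sequenced as well. Those in which the final CA of the long terminal repeat directly adjoins host DNA bear the signature of integrase, and roughly one in ten can be expected to qualify. Report them separately from other junctions and total PCR signal, and conclude that integration has occurred when they accompany a heat-sensitive signal.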